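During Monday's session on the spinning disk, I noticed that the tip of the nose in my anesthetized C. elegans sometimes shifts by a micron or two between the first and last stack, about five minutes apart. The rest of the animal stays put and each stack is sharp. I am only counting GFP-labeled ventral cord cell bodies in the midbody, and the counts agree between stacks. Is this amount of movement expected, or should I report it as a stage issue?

That much movement is expected, and there is nothing to report. Anesthetized worms often keep making small nose movements after the body has stopped. Stage drift would shift the whole animal together, so a stationary midbody tells you the stage is holding.

With sharp stacks and matching counts, Monday's data are fine to use, and you can keep the same mounting and acquisition settings. If you ever need the head still as well, give the anesthetic another five minutes or so before starting.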